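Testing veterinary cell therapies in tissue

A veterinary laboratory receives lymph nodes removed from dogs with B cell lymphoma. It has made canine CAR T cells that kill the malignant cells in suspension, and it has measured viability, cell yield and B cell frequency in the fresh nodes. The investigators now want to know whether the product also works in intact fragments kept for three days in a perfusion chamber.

Embed the fragments in 0.5% agarose, and keep them embedded throughout treatment. In the customary collagen sponge sandwich, human lymphoid tissue leaks cells and survives less well, probably because lymphocytes have little anchorage. Canine nodes plausibly share this weakness.

Surround four 3 mm cubes with 300 µL of the agarose at 40 °C and allow it to solidify. Seat the gel between the chamber adaptors, add 10 mL of medium, and alternately infuse and withdraw 3 mL at 1 mL/min. A day later, add labeled CAR T cells to the medium. For a 1:1 ratio, the dose is total tissue cells multiplied by the B cell fraction.

After two more days, compare live B cells with those in fragments given untransduced cells, and look for entry in sections. The gel's pore size suggests a barrier, yet human CAR T cells reach the tissue in small numbers and kill their targets.

The supporting evidence is slim and comes from human tissue. Verify the benefit in dogs by comparing retention and viability under both mounts.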